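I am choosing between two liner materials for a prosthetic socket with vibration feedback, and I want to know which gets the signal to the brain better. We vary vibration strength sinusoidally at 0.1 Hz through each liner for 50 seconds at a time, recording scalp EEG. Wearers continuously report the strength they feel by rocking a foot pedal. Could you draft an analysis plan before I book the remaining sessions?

Compare the liners at 0.1 Hz only, and book some pedal-free runs. Standard frequency tagging would add in 0.2 Hz, 0.3 Hz and beyond, but continuous reporting can create those peaks while making little difference at 0.1 Hz. A liner could then win simply because people pedal differently while wearing it.

1. **Add the control.** Present the same vibration through each liner with and without reporting. Set the high-pass filter no higher than about 0.02 Hz.
2. **View the traces.** Brief responses may recur whenever the vibration builds, giving spectral peaks without any slow oscillation.
3. **Subtract those transients.** Make a smoothed copy of each trial with a 0.5-second moving mean. From that copy, make a slower one using a 2-second median filter followed by a Gaussian (1-second full width at half maximum). The cleaned trial is original − smoothed + slower. Tune the windows if necessary, keeping them far below ten seconds and identical across all four conditions.
4. **Score the response.** Fourier transform each complete five-cycle trial without padding. Average log power over trials to get P, then take P(0.10) − [P(0.08) + P(0.12)]/2. Use an average reference and a central cluster chosen in advance.
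5. **Establish that it exists.** Scores should be above zero across wearers. Phase consistency, |mean(exp(iφ))| for trial phases φ at 0.1 Hz, should beat simulations using equally many random phases. If either test fails, report no reliable response, and do not rank liners by harmonics instead.
6. **Test the pedal's contribution.** Contrast reporting and pedal-free runs at each frequency. Use a harmonic only if it persists without the pedal, taking its size from those runs. Where sessions lack this control, flag harmonics separately as possibly task-related and the fundamental as provisional.

This advice extends sparse evidence from heat and sound to vibration, so check in step 6 that reporting really does spare your fundamental.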